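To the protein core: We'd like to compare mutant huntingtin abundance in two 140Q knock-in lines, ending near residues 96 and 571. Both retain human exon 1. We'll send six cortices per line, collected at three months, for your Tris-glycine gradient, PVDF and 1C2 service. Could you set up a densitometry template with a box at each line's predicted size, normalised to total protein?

Reply: Fixing those boxes now assumes that sequence tells us what will be visible, and where. Proteins can be trimmed, migrate oddly or escape detection, and software will measure an empty rectangle regardless. We could end up reporting background for both your lines as low expression.

These two alleles can give the same exon 1-sized band, and the longer predicted product may never appear. That band runs near 50 kDa on our gradients, or around 100 kDa on Tris-acetate. Our standard service may also miss it altogether, since 1C2 can overlook it despite the repeat and PVDF can lose it.

Experience varies among facilities, so please send pilot tissue first, with wild-type, unedited knock-in and repeat-matched exon 1 transgenic controls. We'll test our standard method against nitrocellulose probed with mEM48, initially at 1:50. We'll then draw the box around the band that comigrates with the transgenic fragment and is absent from wild type. Aggregates, which mEM48 detects in the stacking region, will be scored separately, as will any longer product. Please confirm each truncation by sequencing, because the small band won't tell your lines apart.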